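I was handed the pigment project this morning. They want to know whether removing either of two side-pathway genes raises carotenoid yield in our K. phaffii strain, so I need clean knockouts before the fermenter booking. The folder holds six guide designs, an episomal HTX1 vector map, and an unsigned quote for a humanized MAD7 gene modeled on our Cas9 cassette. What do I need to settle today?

Edited colonies arise only when enough working nuclease reaches the nucleus, which depends on both its coding sequence and its localization signal. Our Cas9 cassette uses SV40, and with MAD7 that would probably leave me nothing to ferment. I will substitute the host's Set7 signal at the C terminus. "Humanized" is also too vague, since different optimizations edit severalfold differently. I will request the exact sequence validated with Set7 and prohibit changes. The evidence is narrow, so I will check that pair on GUT1, scoring glycerol growth, before trusting it.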